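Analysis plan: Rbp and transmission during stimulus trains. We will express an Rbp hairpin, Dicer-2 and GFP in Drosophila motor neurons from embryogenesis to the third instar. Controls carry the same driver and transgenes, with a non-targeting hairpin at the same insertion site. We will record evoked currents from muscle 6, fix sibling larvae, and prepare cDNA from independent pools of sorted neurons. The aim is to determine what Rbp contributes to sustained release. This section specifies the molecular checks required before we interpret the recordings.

Measure unc-13, cac and Rim as primary outcomes alongside Rbp. Chronic Rbp RNAi can roughly halve unc-13 mRNA, deplete Unc-13A protein almost as much as direct targeting does, and lower cac and Rim. Each loss could impair release, so confirming Rbp depletion and clearing predicted off-targets cannot establish a single-gene perturbation.

Relative expression will be E^(control Ct − knockdown Ct), where E is the amplification factor per cycle, divided by the geometric mean of that quantity for αTub84B and EF1α. Variation between pools will set the sample size needed to resolve a 30% decrease. We will compare GFP and Dicer-2 transcripts across genotypes and add an unc-13 RNAi group as a benchmark.

A partner will count as preserved only if its confidence interval lies above our chosen margin, 0.7 of control. Decreases will be checked by summing partner immunofluorescence within each Brp-marked active zone.

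If a partner falls, we will report a combined perturbation. Because the mechanism and its contribution to release are unproven, we will then test specificity with a non-overlapping hairpin, restore the partner and repeat the recordings.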